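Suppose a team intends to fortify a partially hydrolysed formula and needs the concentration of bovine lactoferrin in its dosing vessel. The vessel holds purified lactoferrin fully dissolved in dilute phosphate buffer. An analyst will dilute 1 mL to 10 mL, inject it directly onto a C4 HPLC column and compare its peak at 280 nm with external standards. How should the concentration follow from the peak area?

Begin with the detector. Standards of known concentration c give a line, A = kc + b, where A is peak area, k is the slope and b is the intercept.

Next, follow a sample of true concentration C. Preparation dilutes it by a factor D and delivers a fraction R of its lactoferrin to the vial. Its area is therefore:

A = kRC/D + b.

The ordinary calculation, D(A − b)/k, consequently returns RC. It equals the true concentration only when R is close to one, and the standards carry no information about R.

For a food, R is the fraction extracted multiplied by the fraction surviving heparin cleanup. After one pH 8 phosphate extraction, it is high for milk and yogurt but near one half for lactoferrin added to some partially hydrolysed formulas. Different laboratories obtain different results for those formulas, so R has to be checked there. Adding a known concentration S raises the result from RC to R(C + S), and the rise divided by S gives R. That is the basis for testing foods with two warm plain extractions and changing to a pH 6 additive buffer when R is below 0.90.

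Now ask whether either factor operates in this measurement. One possible cause of the loss is that food components trap lactoferrin or obstruct its binding to heparin. The vessel contains only purified protein and buffer, and there is no heparin step. The other is that a single extraction leaves some behind. This protein is already dissolved, and nothing is extracted or discarded. Under either explanation the source of loss is absent, so R drops out.

With 1 mL made up to 10 mL, D is 10. Inject the dilution as planned and report C = 10(A − b)/k.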